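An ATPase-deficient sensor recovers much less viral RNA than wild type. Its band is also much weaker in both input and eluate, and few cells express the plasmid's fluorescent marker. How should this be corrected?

Fix the transfection first. Few fluorescent cells and weak input point to poor plasmid delivery, so the low RNA yield probably just reflects less bait.

Make fresh endotoxin-free preps of both plasmids, check concentration and supercoiling, and transfect side by side at 70 to 80% confluence. If the marker stays scarce, sequence the whole plasmid and look for dying cells. Some ATPase mutants signal constitutively, in which case an earlier harvest, inducible expression or MAVS-knockout cells should help.

Then titrate the DNA until input bands and the fraction of fluorescent cells match, keeping total DNA constant with empty vector. Repeat the IP, normalizing viral RNA to its input level and to recovered bait. Only a deficit that persists then suggests a binding defect or competition from host RNA. Hydrolysis-deficient RIG-I can get stuck on ribosomes, so at that stage check for a raised 28S:18S ratio in the pulldown.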